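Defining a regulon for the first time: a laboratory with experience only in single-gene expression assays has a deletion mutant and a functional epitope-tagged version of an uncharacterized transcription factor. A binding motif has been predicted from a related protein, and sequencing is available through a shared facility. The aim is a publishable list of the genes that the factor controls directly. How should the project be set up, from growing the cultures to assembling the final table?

Pair RNA-seq of the mutant with ChIP-seq of the tagged strain under the same conditions, and use the motif as supporting evidence. I'm assuming a bacterium or yeast. Meet the facility first, and have them make the libraries and help with analysis.

- Find a condition in which the factor is active. Use your single-gene assays on a few motif-bearing candidates, and confirm the tagged protein by western blot. This pilot matters most, because an inactive factor gives an empty list.
- Grow four independent cultures each of wild type, mutant and tagged strain, and harvest at the same density, usually mid-log phase. Take RNA and chromatin from the same flasks, and freeze spares.
- For RNA-seq, submit intact, DNase-treated RNA for stranded libraries at 10 to 20 million reads each. Bacteria need rRNA depletion.
- For ChIP, fix about 50 ml with 1% formaldehyde for 15 to 20 minutes, quench with glycine and shear to 200 to 500 bp. Sequence three replicates at 5 to 10 million reads, with inputs and an untagged control, since highly transcribed genes give false peaks. Practise shearing and check candidate sites by qPCR before submitting.
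- Analyse expression with DESeq2 at a 5% false discovery rate, and keep reproducible MACS peaks. Discover the motif with MEME before comparing it with the prediction, and account for operons and divergent promoters. Then scan every promoter for it, with or without a peak, including just downstream of the start site.

Give each gene a row showing fold change, adjusted P value, peak position, enrichment and motif. Classify genes as bound and responsive, bound only, or responsive only. The first group, with a promoter peak over a motif, is your likely direct regulon, but even good ChIP misses real sites. List responsive genes with a motif and no peak as possibly direct, with binding unconfirmed, since short motifs also occur by chance. Reserve "likely indirect" for those with neither.

Validate five to ten targets by complementation and RT-qPCR, and test a few by motif mutation and gel shift. Include a couple of the possibly direct genes, favouring proximal motifs and the same pathway as your bound targets. If the mutant grows poorly or no activating condition emerges, use a 10 to 20 minute pulse of induced expression instead. If ChIP fails, DAP-seq with purified protein is a good fallback. Deposit the raw reads before submission.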